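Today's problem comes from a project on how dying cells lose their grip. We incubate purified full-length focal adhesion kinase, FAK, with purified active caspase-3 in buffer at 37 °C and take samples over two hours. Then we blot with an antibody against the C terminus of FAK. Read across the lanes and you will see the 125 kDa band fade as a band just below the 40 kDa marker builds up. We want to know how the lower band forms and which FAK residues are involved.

Most of you would call this cleavage and start looking for the site. Here, you would be right.

Recall when that reading gets people into trouble. In living cells, DNA damage can switch on an internal promoter in the FAK gene. Its product, FAK-related non-kinase or FRNK, runs near 40 kDa and shares FAK's C terminus. If FAK is being lost at the same time, the blot mimics cleavage, and you must ask whether the small band can appear without its supposed parent. But our tube holds two purified proteins and buffer. Nothing in it can transcribe or translate, so the accumulating band has to come from the FAK we added. We can go straight to mapping.

First, run the ordinary digest controls. Incubate FAK alone, caspase alone, and FAK with caspase that has been pretreated with QVD-OPh. The product should require both the substrate and the active enzyme, which guards against a contaminating protease.

Second, scale up the reaction, separate the products, transfer them to PVDF and cut out the small band for N-terminal sequencing. Caspase-3 usually cuts after aspartate, so expect one immediately before the first residue you read.

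Third, change that aspartate to alanine and purify the mutant just as you did the wild type. Check that it remains soluble and retains kinase activity, since misfolding could also alter digestion.

Fourth, digest equal amounts of mutant and wild type side by side, with the same enzyme concentration and sampling times. If you have the right site, the mutant will fail to yield this product. Its full-length band may still fade if there are other sites, so watch the small band in particular.

Finally, report that caspase-3 cleaves FAK at that position in vitro. Whether dying cells use the same site is a question for an experiment in cells.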